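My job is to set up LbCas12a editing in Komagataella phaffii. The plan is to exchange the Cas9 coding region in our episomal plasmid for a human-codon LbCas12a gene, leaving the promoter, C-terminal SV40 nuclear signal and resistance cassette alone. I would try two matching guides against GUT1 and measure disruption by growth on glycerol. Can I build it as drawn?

The drawing treats the targeting sequence as a part that behaves identically on any protein. I'm not sure it does. Cells move whole proteins, and the rest of the molecule can help or hinder the trip. Whatever is left behind contributes nothing to the assay.

I remember this from rapamycin recruitment. A tag that brings a freely diffusing protein to the membrane in minutes barely shifts DAAM1, probably because the actin skeleton holds it back. Here SV40 is the tag and the nucleus is the goal. If LbCas12a travels badly, nearly everything will grow on glycerol, and I'll waste weeks redesigning guides.

MAD7, a related nuclease, makes this more than an idle thought. In this very yeast it manages a few percent disruption with SV40 and around 60% with the host's Set7 signal, though I don't know whether SV40 delivers too little enzyme or a toxic excess. The evidence is narrow, and I can't assume it transfers.

So I'll build both single C-terminal signals onto at least two coding sequences. I won't count on host optimization, which with MAD7 can mean no edits and few colonies. I'll log transformant numbers, score 40–70 random clones per construct, and confirm the best at another locus.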